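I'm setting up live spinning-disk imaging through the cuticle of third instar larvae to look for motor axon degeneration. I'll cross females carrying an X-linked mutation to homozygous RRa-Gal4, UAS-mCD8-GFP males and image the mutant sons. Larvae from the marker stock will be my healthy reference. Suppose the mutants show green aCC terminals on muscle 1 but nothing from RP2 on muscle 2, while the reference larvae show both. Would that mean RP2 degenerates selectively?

No, you should expect that picture even with healthy neurons. Your mutant sons get one driver-GFP chromosome, while your reference larvae have two. In third instars, one copy labels essentially only aCC, and two add RP2. Imaging live doesn't remove that mismatch. A dark RP2 may be intact, and may even be expressing weakly.

Results differ between labs, so check your stock without the mutation. Rear driver × w1118 offspring beside homozygotes, stain third instar fillets for GFP and HRP, and count RP2-positive hemisegments at identical settings. If RP2 shows up mainly in homozygotes, you need two copies to follow it. If one copy labels it reliably, its absence in mutants deserves attention, once compared with one-copy controls. If only aCC shows in both groups, find another RP2 marker.

Assuming the usual pattern, breed mutants and controls that both carry two copies of the whole chromosome. Image those side by side, and confirm any missing terminal with anti-HRP before you score it as degeneration.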